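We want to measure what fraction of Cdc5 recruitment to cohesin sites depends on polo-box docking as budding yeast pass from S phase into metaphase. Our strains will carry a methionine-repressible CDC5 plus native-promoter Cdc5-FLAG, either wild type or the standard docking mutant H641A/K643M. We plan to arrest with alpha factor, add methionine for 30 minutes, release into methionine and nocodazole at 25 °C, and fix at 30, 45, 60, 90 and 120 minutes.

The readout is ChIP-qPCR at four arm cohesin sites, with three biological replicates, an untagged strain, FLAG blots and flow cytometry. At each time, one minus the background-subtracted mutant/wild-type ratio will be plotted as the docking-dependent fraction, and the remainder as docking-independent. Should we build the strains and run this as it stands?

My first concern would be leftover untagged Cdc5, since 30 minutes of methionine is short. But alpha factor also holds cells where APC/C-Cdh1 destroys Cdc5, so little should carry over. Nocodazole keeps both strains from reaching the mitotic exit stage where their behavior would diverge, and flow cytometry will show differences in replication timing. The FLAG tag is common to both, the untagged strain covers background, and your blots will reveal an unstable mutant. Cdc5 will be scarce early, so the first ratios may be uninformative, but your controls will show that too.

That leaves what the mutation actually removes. Calling it the standard docking mutant reflects its poor binding to phosphopeptides in vitro. Your formula asks for something stronger, namely that it fail to occupy an intact partner on a chromosome. Does lost affinity mean an equal loss of occupancy? Not necessarily, since occupancy also depends on local concentration and any additional contacts. I know neither here, so I cannot calculate whether the remaining docking is trivial or large.

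Only experiment can settle that, and the few measurements so far suggest it is large. H641A/K643M leaves around half or more of Cdc5 at cohesin sites, while W517F/V518A/L530A, which alters the peptide-binding cleft, leaves very little. Those sizes are approximate and apply to mitotic cells, but they mean you would label a great deal of polo-box recruitment as docking-independent.

I wouldn't run it as it stands. Build W517F/V518A/L530A as your docking mutant, maintain it with the repressible wild-type copy switched on, and use it in the planned time course. A single metaphase ChIP alongside wild type, the pincer mutant and the untagged control will confirm the difference in your hands. Because cleft substitutions could disturb folding, require matching FLAG levels and describe the lost signal as polo-box dependent, at those times when the wild-type enrichment is measurable.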